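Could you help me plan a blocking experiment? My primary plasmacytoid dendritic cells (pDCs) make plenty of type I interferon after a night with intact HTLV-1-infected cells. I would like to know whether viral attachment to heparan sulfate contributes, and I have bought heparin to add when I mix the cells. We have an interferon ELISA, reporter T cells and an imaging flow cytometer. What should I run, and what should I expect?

Most people would add heparin, look for a drop in interferon, and dismiss heparan sulfate if none appeared. That inference is unsafe because heparin may never compete here. Your virus is packed in a surface matrix, called viral biofilm, which probably shields it. Heparin's many charges may also join that matrix to pDCs. Expect contacts and interferon to increase, with transmission roughly unchanged.

1. Confirm that sensing needs contact by testing infected-cell supernatant and separating the cells with a 0.4 µm transwell. Give pDCs a soluble TLR7 agonist, with and without heparin, to check their responsiveness.
2. Mix about 20,000 pDCs with 20,000 infected cells. Include untreated wells and doses around 50 U/mL, and collect medium for ELISA at 20–24 hours. Keep each comparison within one donor and one infected line.
3. Prepare matching low-adherence wells using fluorescent infected cells. At 4–5 hours, collect them gently, fix, and stain for CD123. Record about 8,000 events and verify conjugates in the images.
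4. Divide conjugates by the total of conjugates, single pDCs and single infected cells. Use the same input ratio everywhere.
5. Isolate biofilm without heparin, then offer it to pDCs with or without the compound. Heparin present during extraction may loosen the material. Enhancement with isolated biofilm would show that more than cell pairing is involved.
6. Use your reporter cells to measure transmission independently, because interferon cannot stand in for it.
7. Run the envelope's receptor-binding domain as your inhibition control. It should reduce viral binding, interferon and transmission.

If pairs and interferon both rise while the agonist response is stable, you have support for increased adhesion. You will not have shown that heparan sulfate is dispensable. The evidence for enhancement is sparse and the bridge is hypothetical, so let your own dose curve establish the size.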